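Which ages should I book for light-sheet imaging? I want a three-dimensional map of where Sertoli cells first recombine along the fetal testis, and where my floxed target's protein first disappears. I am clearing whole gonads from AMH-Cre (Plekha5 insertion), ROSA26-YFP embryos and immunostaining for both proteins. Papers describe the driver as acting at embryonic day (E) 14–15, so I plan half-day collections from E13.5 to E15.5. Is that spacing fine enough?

Your series starts at E13.5, when both events may already be over. That driver can turn on ROSA26-YFP in essentially all Sertoli cells by E12.5, and the target protein can be gone about a day later. Published dates are upper bounds on onset, and finer spacing cannot recover something that precedes your first sample.

Book E11.5, E12.5 and E13.5, with E14.5 for a more stable protein. Sex E11.5 embryos by PCR, since they lack cords, and go earlier if they are already labeled. Include Cre-positive reporter gonads with wild-type target alleles.

Segment Sertoli cells using a target-independent marker such as GATA4, together with cord position where available. Mask the PAX8-positive rete, where the driver is inactive, or it will resemble a late region. For each embryo, score the YFP-positive share of Sertoli cells and the protein-negative share of YFP-positive cells. Then add half-day stages inside whichever intervals contain the changes.

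Experience is mixed between labs and the early timing is thinly documented, so check one E12.5 litter on sections before booking the microscope.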